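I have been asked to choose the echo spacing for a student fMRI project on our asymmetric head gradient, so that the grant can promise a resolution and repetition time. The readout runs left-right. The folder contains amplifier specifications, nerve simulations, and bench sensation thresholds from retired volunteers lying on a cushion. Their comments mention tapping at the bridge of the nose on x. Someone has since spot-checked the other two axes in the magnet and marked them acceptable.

First I need x thresholds measured inside the scanner, in student-aged people, with head position confirmed on images. Every timing I promise depends on that curve.

Copying the bench values is tempting, but the axis that stimulates the face gains most from older age and from lying too far out. A centimeter could add around 20 mT/m. Neither the simulations nor the spot checks exclude that, and subtracting 20% might not cover it.

So I will request 20–30 students, the project's RF coil, and our deepest insertion, with localizers to measure glabella offset. I will step up to first sensation at rise times bracketing my candidate ramps. Logistic regression on amplitude, rise time, age, and offset, including anyone who never feels anything, will give the median curve. My readout must sit below it, because half would feel the median.

Could we deliberately park heads farther out? Perhaps, although image quality becomes limiting past about 2 cm. That slope is known from just one coil, so I will measure ours at 2 and 4 cm. Until then, the echo spacing stays provisional.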